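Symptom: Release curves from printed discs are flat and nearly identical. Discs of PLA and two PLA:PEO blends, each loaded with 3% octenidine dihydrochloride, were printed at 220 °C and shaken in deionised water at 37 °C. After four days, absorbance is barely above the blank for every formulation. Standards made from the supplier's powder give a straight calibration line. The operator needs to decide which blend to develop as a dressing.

Most people would first add more drug or more PEO, assuming that the polymer is trapping the antiseptic. Test the medium before reformulating. Exposure to about 220 °C can leave octenidine poorly water-soluble but still active, possibly through loss of HCl. A blend that releases almost nothing into water may give up most of its load in surfactant.

1. Put some powder through the same heating as the discs, for example five minutes at 220 °C plus any filament extrusion step.
2. Mix 20 g of Tween 20 with 980 g of water, and measure the heated powder's solubility in it at 37 °C.
3. Allow 20 mL per weighed disc, increasing this if needed so that volume ≥ 3 × drug load / heated-drug solubility. Using the supplier's solubility here defeats the test.
4. Set up parallel discs in water and simulated wound fluid. Shake everything at 100 rpm and 37 °C.
5. Withdraw 1 mL at 1, 2, 4, 8, 24, 48, 72, 96 and 168 hours, replacing it with warm medium.
6. Read at 280 nm with standards in each medium and drug-free discs as blanks, since the media can absorb there. For HPLC, confirm that heated and unheated drug give matching peaks.
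7. Calculate the fraction released as (CₙV + vΣCᵢ)/M. Here Cₙ is the current concentration, V the vessel volume, v the sample volume, ΣCᵢ the sum of earlier concentrations and M the measured drug content.
8. Extract the spent discs to account for the remainder.

High release in Tween alone implicates the medium. Low release everywhere, with drug recovered from the disc, implicates the polymer. Tween probably exaggerates delivery to a wound and may also act by wetting the plastic. The supporting evidence is thin, so confirm the cause by comparing heated and unheated powder in water.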